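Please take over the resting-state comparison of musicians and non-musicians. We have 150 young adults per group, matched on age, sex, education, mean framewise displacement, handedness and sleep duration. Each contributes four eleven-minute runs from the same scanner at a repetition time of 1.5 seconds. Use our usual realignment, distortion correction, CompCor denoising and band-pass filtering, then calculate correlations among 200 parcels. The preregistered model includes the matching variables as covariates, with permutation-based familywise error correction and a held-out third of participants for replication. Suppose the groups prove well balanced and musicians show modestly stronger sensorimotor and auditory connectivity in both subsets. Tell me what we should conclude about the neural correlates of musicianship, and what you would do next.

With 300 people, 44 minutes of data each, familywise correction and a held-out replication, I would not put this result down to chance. A systematic difference between the groups would replicate too, so what exactly has the matching made equal? For motion, it is one average per person. Steady jitter, slow fluctuations and occasional jerks can share that average while affecting correlations differently, and denoising may not remove them equally. Musicians could plausibly differ in posture or fidgeting. I have no evidence that they do, but the displacement traces can tell me.

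I would report the preregistered result as a replicated association in groups with similar mean displacement, leaving its neural origin provisional. Next I would summarize each trace by its spread, skewness, maximum, frequency balance and temporal persistence, average across runs, and compare the groups. I would add the leading principal components of those features as covariates, including more until a permutation test shows that the features no longer predict residual connectivity. I would present both estimates, labelling the new one exploratory. Survival would show robustness to measured motion, while shrinkage would suggest confounding without proving it.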